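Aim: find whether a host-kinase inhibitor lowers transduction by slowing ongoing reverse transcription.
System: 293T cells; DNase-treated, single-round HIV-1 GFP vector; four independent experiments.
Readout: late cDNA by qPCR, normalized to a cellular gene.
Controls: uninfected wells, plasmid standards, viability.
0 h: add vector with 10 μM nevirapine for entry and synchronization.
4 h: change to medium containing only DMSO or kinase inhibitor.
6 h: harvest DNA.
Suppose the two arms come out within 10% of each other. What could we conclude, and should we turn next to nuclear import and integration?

Nevirapine holds reverse transcription back until the medium change, leaving just two hours for late products to form. Those products require both strand transfers and normally accumulate over several hours. Release is also unlikely to be immediate, since a single medium change leaves some drug in the cells and residual liquid, and 10 μM is far above its inhibitory concentration. The DMSO arm may therefore contain very little new late cDNA at harvest.

The qPCR could nevertheless give a convincing signal. DNase treatment reduces plasmid carryover without necessarily eliminating it, and any DNA made despite the block would be present equally in both arms. Agreement within 10% could thus mean that the same background was measured twice. Uninfected wells cannot expose this because they receive no vector, and plasmid standards establish amplification performance without identifying the template's origin.

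Cellular gene normalization and viability reasonably cover unequal recovery and toxicity, while the single-round vector excludes reinfection. Adding the inhibitor after four hours also largely separates its effect from entry. Four experiments improve precision, but none of this demonstrates that synthesis occurred during treatment. A match at six hours would consequently leave the reverse transcription hypothesis open.

Simply moving to one very late harvest would create another ambiguity, because a slowed reaction might catch up once the control plateaus. The comparison needs to fall where control cDNA is demonstrably rising.

Postpone the import and integration work, and run the experiment as a time course after thorough washout, sampling at 4, 6, 8, 12 and 24 hours. Include an arm kept in nevirapine throughout to define background. If DMSO rises clearly above that arm and the inhibitor curve lags, slower reverse transcription is supported. If DMSO fails to rise, the release needs fixing before any interpretation. Only if both curves rise together, with uncertainty narrow enough to exclude a meaningful delay, should attention move to nuclear import and integration.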